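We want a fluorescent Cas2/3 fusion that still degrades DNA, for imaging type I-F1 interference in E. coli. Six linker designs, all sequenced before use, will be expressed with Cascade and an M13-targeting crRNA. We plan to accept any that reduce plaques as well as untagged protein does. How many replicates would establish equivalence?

Cloning errors would be most people's first worry, but sequencing takes care of those. What troubles me is that you modify one part and judge it by an endpoint that another part can sustain, which lets defects pass unseen. A lamin that assembles poorly, for instance, can still sit normally at the nuclear rim because its lipid anchor holds it there.

Your anchor is Cascade, which can suppress M13 without any Cas2/3. A fusion ruined by its tag could match untagged protein however often you repeated the test.

Spend the replicates on transformation instead. Give each strain a multicopy plasmid carrying the protospacer and PAM, and separately a non-target plasmid, then divide non-target by target colonies per microgram. Run at least three independent experiments, including untagged and Cascade-only strains. Cascade partly interferes with plasmids too, so make sure the gap between these controls clearly exceeds the scatter, and judge each fusion by its excess over Cascade alone.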